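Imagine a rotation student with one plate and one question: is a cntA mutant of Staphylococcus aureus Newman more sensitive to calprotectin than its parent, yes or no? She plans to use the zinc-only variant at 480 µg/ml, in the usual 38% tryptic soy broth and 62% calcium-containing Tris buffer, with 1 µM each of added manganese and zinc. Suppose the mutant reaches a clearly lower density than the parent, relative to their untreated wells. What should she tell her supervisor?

A growth difference measured with calprotectin belongs to the metal environment that the particular protein creates. The native protein has one site for zinc and another for zinc, manganese or ferrous iron. Disable the second, and you change which metals the cells can get as well as how much zinc is held.

When does that mislead us? It does so with a Newman adcA mutant, which lacks part of the direct zinc importer. Under these very conditions, it grows worse than its parent with the zinc-only variant and shows no detectable defect with wild-type protein. That is why we normally make claims about native calprotectin from wild-type protein and keep each variant's results apart.

Now look at our student's strain. It lacks CntA, part of the system that retrieves zinc with a secreted chelator. In this strain and medium, at this dose, Cnt mutants grow worse than their parent with wild-type protein and with both single-site variants. And she is asking only whether there is a defect, without assigning it a size. So her plate does the job. She should name the protein she used and tell her supervisor yes.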